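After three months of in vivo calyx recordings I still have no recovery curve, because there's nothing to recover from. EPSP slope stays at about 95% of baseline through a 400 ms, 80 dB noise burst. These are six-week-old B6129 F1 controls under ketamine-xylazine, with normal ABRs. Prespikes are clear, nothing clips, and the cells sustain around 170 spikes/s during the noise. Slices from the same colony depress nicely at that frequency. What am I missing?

I'd suspect the F1 background. These calyces fire spontaneously about twice as fast as in C57BL/6J, so your baseline is probably already depressed. Slices are rested, often younger and cooler, and have higher release probability in 2 mM calcium.

- In your existing recordings, plot EPSP slope against the preceding interval, and compare cells with spontaneous rates below and above 20 Hz. Larger EPSPs after long pauses suggest standing depression, while a flat plot favours low release probability.
- Pilot a few C57BL/6J mice at 30 to 60 days, checking ABRs. Cells below 20 Hz should depress most, but expect half or fewer to qualify. If they depress clearly, switch backgrounds.
- Try characteristic-frequency tones, or midline electrical stimulation at 400 to 600 Hz, then probe recovery from 20 ms to 5 s.
- Repeat the slices at matched age, 37 °C and 1.2 mM calcium, with background stimulation at your cells' spontaneous rates. I'd expect much less depression.

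If you must keep the F1s and stronger drive changes little, drop the recovery curve and report stable transmission alongside spontaneous rates.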